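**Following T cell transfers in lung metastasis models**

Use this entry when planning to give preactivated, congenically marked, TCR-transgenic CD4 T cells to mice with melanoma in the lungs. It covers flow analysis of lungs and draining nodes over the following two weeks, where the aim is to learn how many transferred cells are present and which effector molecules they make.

Routine CD4 gating undercounts donors, exaggerates polyfunctionality and underestimates cytotoxic potential. Many donors lack CD4 by one week, and these co-produce cytokines less often and later express granzymes more often. This is established for SMARTA cells in cyclophosphamide-treated hosts, so check other systems using these steps.

1. Omit CD4 enrichment at harvest, because it discards these cells.
2. Gate live donors by congenic marker, using untransferred mice to establish background.
3. Then plot CD4 on unstimulated donors for every tissue and day, because proportions vary.
4. Report total donors and both subsets, unless negatives are negligible.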